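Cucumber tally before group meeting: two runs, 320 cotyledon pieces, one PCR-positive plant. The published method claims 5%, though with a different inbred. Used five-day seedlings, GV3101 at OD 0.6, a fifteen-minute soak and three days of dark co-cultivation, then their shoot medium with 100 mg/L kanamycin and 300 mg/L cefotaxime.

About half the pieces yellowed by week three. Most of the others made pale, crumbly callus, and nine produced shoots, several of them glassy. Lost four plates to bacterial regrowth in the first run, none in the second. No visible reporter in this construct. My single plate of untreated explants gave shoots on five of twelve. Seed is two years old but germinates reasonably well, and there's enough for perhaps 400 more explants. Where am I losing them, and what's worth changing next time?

You're probably losing most at regeneration. Five of twelve is weak for untreated cucumber, though one plate is thin evidence, and crumbly callus suggests the medium doesn't suit your inbred. Yellowing is expected under selection.

I'd spend about 150 explants on pilots:

1. Test proximal cotyledon halves on 0.5, 1 and 2 mg/L BAP, with 1 mg/L ABA and 2 mg/L silver nitrate. Firmer agar and vented plates should reduce glassiness.
2. Check delivery with a GUS or GFP construct and 200 µM acetosyringone. If the proximal edge stays negative, try gentle vacuum infiltration or EHA105.
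3. Compare 50, 75 and 100 mg/L kanamycin on uninoculated pieces, choosing the lowest that blocks green shoots.

Use the remainder on the best combination, and request the published inbred now as a control and fallback.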